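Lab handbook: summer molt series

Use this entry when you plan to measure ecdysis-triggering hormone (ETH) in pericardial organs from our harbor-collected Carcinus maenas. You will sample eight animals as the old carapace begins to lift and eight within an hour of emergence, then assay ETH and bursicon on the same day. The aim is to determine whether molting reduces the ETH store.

1. Test whether bursicon falls with ETH when you cut the regions beside the branchiocardiac veins from intact intermolt organs, using uncut partners for comparison. ETH is concentrated there, so widespread bursicon might overlook their loss.
2. Score those regions before every extraction, and exclude incomplete organs by anatomy alone. Try this remedy first, because partial organs can yield much less ETH, probably from losing them.
3. Calculate depletion only when both stages have verifiably complete organs, since poor recovery could resemble release. Otherwise, record just the amounts recovered, even if bursicon is stable.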